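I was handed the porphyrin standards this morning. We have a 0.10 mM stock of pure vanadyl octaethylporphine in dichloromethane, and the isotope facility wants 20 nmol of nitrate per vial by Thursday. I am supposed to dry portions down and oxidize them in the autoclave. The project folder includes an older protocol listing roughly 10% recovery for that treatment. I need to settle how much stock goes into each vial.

Ordinarily I would scale up for the listed recovery, but that figure probably reflects too little base in that recipe. With 0.05 M potassium persulfate in 0.5 M NaOH, this compound should convert almost completely without ultraviolet pretreatment, so I would overshoot tenfold. Four nitrogens per molecule means I need 5 nmol, or 50 µL. I will dry that, add 1 mL of reagent, and autoclave it tightly capped for 55 minutes at 120°C. The supporting evidence is limited, so I will confirm blank-corrected nitrate in the first vials.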